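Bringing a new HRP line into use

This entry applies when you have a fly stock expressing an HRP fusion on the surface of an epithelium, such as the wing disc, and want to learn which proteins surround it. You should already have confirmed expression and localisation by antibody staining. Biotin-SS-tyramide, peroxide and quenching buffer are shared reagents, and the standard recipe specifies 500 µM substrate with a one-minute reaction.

1. Image bait and biotin through the entire tissue, and measure their peak separation. The standard recipe can make matrix several micrometres away the brightest structure.
2. Include an apical bait, because basal baits overlap the matrix and look right regardless.
3. Above all, lower radical production until biotin coincides with the bait. Compare 500, 50, 40, 20 and 10 µM, each with 30 minutes of loading and one minute of 1 mM peroxide. Diluting only tenfold may leave the label misplaced. A 15-second reaction is another option.
4. Compute R = (bait-domain intensity − background) / (matrix intensity − background) per cell, since brightness alone can reward distant labelling. Adopt a condition with high R, aligned peaks and repeatable signal.
5. Run no-enzyme and no-substrate controls, but require images before proteomics. These controls show that labelling needs the reaction and say nothing about its range.
6. Start again for each compartment or preparation, because the right dose shifts. The suggested amounts have only limited imaging support, from a single tissue, so verify them in yours.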